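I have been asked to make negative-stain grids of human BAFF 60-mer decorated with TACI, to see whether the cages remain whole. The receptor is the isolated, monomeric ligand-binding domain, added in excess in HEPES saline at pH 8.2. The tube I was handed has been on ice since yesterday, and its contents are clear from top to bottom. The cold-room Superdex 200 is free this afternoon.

I will spin cold and load the supernatant as usual. The pellet would matter with bivalent atacicept, which brings BAFF 60-mer almost completely out of solution on ice. In that case I would redissolve it and run the column at room temperature. My receptor is a monomer that cannot bridge cages, and a night on ice has produced no precipitate, so there is nothing to recover by warming. I will use the cold-room column, confirm both proteins in the early peak by SDS-PAGE, and stain it alongside bare BAFF.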